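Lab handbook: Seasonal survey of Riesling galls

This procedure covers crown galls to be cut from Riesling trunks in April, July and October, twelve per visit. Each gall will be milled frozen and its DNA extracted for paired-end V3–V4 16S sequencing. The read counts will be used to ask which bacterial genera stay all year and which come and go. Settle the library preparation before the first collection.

The usual choice is 341F/785R, but in galls this pair amplifies mostly chloroplast and some mitochondrial DNA, leaving very few reads for bacteria. Prepare the libraries as follows.

1. **Change the reverse primer.** Align candidates against grapevine organelle small-subunit rRNA genes, and choose one ending on a base conserved in bacteria but different in chloroplast. This nearly eliminates chloroplast reads, probably by hindering extension.

2. **Protect the mismatch from the start.** Specify one phosphorothioate bond between the final two bases, or use non-proofreading Taq. Q5, KAPA HiFi, Phusion, Pfu and Vent remove 3′ mismatches, and one bond stops the first three. These safeguards are established on other templates, though not for chloroplast. Suppression in grapevine is known only with proofreading NEBNext mix and an apparently unprotected primer, an unexplained exception that we do not rely on.

3. **Check coverage in SILVA.** Allow up to five mismatches, with none in the last five bases. The design is predicted to miss nearly all Cyanobacteria and cover fewer Chloroflexi, Planctomycetes and Synergistetes, so retain standard primers if these are targets.

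4. **Match cycling to the enzyme.** For NEBNext High-Fidelity mix, use 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute.

5. **Run a pilot, because outcomes vary among labs.** Sequence about three extracts and a blank with each pair, holding polymerase and cycling constant. Tally chloroplast, mitochondrial and bacterial reads separately. This tells you whether the primer helps, without telling you why.

6. **Deal with what remains.** Mitochondrial DNA lacks the mismatch and still amplifies. If chloroplast persists too, recheck the mismatch, bond and enzyme. If either organelle limits depth, try C3-spacer blocking primers against its rRNA gene, at or above the 16S primer concentration. Their effectiveness varies.

7. **Size the run.** With suppression confirmed, expect roughly a third to nine-tenths of reads to be bacterial. Adopt the new primer for all three seasons and set depth from the lowest pilot fraction.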